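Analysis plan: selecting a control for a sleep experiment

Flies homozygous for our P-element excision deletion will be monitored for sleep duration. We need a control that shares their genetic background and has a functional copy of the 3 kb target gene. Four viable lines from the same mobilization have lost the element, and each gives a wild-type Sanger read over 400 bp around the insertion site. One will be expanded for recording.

Selection will wait for wider sequencing, because a locally restored chromosome can carry a tiny indel 1–2 kb away that could compromise the control. For each line, we will sequence overlapping amplicons from homozygotes across the entire gene, its promoter and at least 2 kb of each flank, regardless of band size. Reads will be compared with the parental insertion chromosome and background strain, and new variants will be checked by a second PCR. Only a line without new changes will qualify. The frequency and maximum distance of such lesions are unknown, so we will report the interval verified.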